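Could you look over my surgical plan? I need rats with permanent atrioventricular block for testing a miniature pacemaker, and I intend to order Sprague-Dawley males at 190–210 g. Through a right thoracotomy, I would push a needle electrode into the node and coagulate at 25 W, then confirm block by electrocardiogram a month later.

Change the electrode, because buried needles frequently stick in such rats and cause lethal hemorrhage. Polish a 0.8 mm iron wire until its end is round. Lay that end between the aorta and the fat pad beside the right auricle, piercing nothing and keeping off the aorta, and give 25 W for 3 seconds. Expect month-long block in most, with roughly one death in ten.

Experience varies between laboratories, and some do well with needles. Start with a few animals under your approval, and schedule the rest if bleeding deaths are rare and block lasts four weeks.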